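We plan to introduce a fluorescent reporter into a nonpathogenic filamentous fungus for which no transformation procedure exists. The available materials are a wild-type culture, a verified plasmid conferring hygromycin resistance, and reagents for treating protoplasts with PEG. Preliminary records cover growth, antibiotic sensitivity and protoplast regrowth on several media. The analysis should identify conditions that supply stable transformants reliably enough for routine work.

Most people would first borrow a sorbitol buffer or adopt whichever sugar gave the best regrowth. Either choice can fail almost completely, since the sugar present during PEG treatment can shift transformation more than tenfold, and regrowth does not reliably predict the winner.

**Design.** We will cross mannitol, sorbitol and sucrose at 200 g/L with 20%, 40% and 60% PEG4000 in triplicate. Changing one factor at a time could miss the only productive pairing. Protoplast batch, DNA and plating medium will be fixed. An additional sucrose series at 1.10 M will provide an equimolar comparison.

**Solutions.** Each 100 mL of standard buffer will contain 20 g sugar, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0). PEG will be dissolved in the matching buffer. Mannitol stays in despite being nearly saturated, and will be warmed and inspected for crystals.

**Procedure.** Mycelium grown for 72 hours will be digested at 30 °C for 2–3 hours using 20 mg/mL driselase plus 10 mg/mL lysing enzyme in 0.7 M NaCl. Each tube will receive 200 µL protoplasts (2 × 10⁷/mL in its buffer) and 10 µg plasmid. After 30 minutes on ice, we will slowly add 1 mL PEG solution and hold for 30 more. Overnight recovery at 20 °C will use TB3, containing 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre. Cells will be embedded in TB3 agar with 10 µg/mL hygromycin and subcultured at 25 µg/mL, subject to our sensitivity records.

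**Decision.** Mean transformant count will determine the choice, with PCR and fluorescence checked against wild type after six subcultures. Plating media will be ranked separately by percent regeneration, 100 × (colonies with osmoticum − colonies without) / protoplasts plated.

**Limits.** Sparse evidence favours mannitol with 40% PEG in Ilyonectria. Many other fungi transform well in sorbitol or sucrose, so elsewhere mannitol is only a candidate.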